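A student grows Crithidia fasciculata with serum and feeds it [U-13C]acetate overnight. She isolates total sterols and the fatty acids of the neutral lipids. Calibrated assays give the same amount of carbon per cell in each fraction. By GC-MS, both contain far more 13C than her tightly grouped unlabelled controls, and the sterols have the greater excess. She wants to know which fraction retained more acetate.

Start with what the instrument sees. A pool containing C moles of carbon has a natural 13C fraction b. If T of those moles came from fully labelled acetate, the measured fraction is:

f = [b(C − T) + T]/C

The excess is therefore f − b = (1 − b)T/C. Since b is small, this is nearly T/C.

Pool size sits in the denominator, which can cause trouble. When one pool is five to ten times larger, perhaps filled with scavenged serum lipid, equal incorporation gives it five to ten times less excess. Its signal may disappear into control scatter, and measuring it then calls for 14C.

Here, however, both fractions contain the same amount of carbon, and both signals are well resolved. C cancels, leaving:

T(sterols)/T(fatty acids) = excess(sterols)/excess(fatty acids)

She should subtract each fraction's unlabelled background, using averages weighted by carbon content, and compare the excesses directly. The sterols retained more acetate than the neutral lipid fatty acids, and no radiolabelling is needed.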